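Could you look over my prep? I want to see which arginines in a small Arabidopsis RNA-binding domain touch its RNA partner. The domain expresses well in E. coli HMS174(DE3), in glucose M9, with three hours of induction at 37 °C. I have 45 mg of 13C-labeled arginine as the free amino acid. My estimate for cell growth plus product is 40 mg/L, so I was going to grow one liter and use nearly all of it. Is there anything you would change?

Grow about 400 mL at 100 mg/L, after confirming that dose on a small scale. Your strain makes its own arginine, and feedback inhibition does not make a calculated budget sufficient. In ordinary E. coli, incorporation follows a sigmoid, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L. A full liter would probably give you more protein with weaker arginine signals.

Those figures rest on narrow evidence, other laboratories have had mixed results, and your strain may differ from BL21(DE3). Test it as follows.

1. Grow 10 mL cultures at 40, 80, 100, 120 and 160 mg/L, which uses 5 mg of label.
2. Add the arginine at an OD600 of about 0.6, induce 30 minutes later and express for three hours.
3. Measure incorporation in the purified protein. Mass spectrometry suits samples this small.
4. Fit a sigmoid and choose the lowest dose on the plateau.

Divide your remaining 40 mg by that concentration to get the production volume.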